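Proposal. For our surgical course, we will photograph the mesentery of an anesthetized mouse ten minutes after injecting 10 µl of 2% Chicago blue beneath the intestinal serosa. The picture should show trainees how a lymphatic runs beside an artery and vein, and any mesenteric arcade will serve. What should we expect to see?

Review. Colour introduced at one point does not necessarily remain confined to that point's outflow, and this misleads anyone who attributes everything stained to the injection site. Chicago blue and Evans blue both exaggerate a segment's drainage at this concentration. A segment-to-node map would need Chinese calligraphy ink, which stays local and drains within seconds, whereas India ink and graphite do not visibly drain.

Since any arcade will serve, though, you are simply displaying lymphatics, an established use of blue dyes. Expect blue vessels within minutes, distinct from the red blood vessels, with colour extending along the gut and into nodes. Keep the Chicago blue and photograph the clearest arcade.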